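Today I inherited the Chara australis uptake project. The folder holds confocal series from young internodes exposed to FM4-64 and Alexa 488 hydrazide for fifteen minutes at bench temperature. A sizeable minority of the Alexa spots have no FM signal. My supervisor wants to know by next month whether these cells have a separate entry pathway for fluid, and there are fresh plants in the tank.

I need to know whether both dyes were at the membrane when those vesicles formed. The wall could hold one back longer, in which case a single pathway would yield single-colour spots. Counting more of the old images cannot resolve that.

I should suspend endocytosis while the dyes soak through. After ten minutes of prechilling, I will keep cells on ice for 45 minutes with both 10 µM FM4-64 and 2 mM Alexa. Adding either at warming would bring the delay back. Next come an ice-cold wash, a check that nothing has entered yet, and about 40 minutes at room temperature. A warm-loaded batch gets the same chase.

In each cell I will score the fraction of Alexa spots carrying FM. If nearly all do after cold loading, I will attribute the old pattern to probable staining or detection effects. If many still lack it, I will load longer until the fraction stabilises and test detection limits before suggesting another pathway. Wall retention is only the likeliest explanation, so I will describe it that way.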